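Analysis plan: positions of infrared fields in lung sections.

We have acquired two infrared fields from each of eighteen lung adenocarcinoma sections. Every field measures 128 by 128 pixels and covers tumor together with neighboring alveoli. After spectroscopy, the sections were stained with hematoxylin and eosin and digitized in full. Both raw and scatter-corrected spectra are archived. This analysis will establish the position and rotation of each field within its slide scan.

The usual first choice would be to maximize mutual information (MI) between clustered images. Because MI ignores label meanings, windows mixing glass and tissue can beat the true site, even when background has its own class. We will therefore maximize restricted mutual information, which softly penalizes tissue paired with background and leaves tissue pairings free:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

The fractions b and m count pixels empty in both images and in exactly one, respectively. MI will include background, all logarithms will share one base, and α will be 0.25. The final term is zero if b is zero.

Empty pixels will be identified by low integrated raw absorbance and, in the stain, by near-white color after subtracting the glass in optical density space. At a common pixel size, k-means will divide the remainder into eight spectral and ten stain clusters.

We will search shifts and rotations coarsely, repeatedly halving the spacing around high scorers. Acceptance will require aligned alveolar walls, small m, and a stable location across cluster counts and α from 0.2 to 0.4.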